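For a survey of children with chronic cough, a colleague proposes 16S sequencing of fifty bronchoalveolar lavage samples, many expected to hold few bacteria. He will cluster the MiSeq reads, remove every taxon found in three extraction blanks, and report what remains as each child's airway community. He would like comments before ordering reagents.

Reads from dilute lavage combine airway DNA with reagent DNA. A few dominant contaminants often enter every reaction, while minor ones appear only here and there. Three blanks will miss many, which his plan would report as airway bacteria.

He should distribute one blank extract across five PCRs. If these share a dominant contaminant, he should exclude clusters below 50 reads and list each extraction blank's top five contaminants. The largest within a child's sample gives C.

Taxa above C stand, despite traces in blanks. Those from 0.2 × C to C are likely if no blank shows them. Lower ones are omitted, some real ones included. He should adjust 0.2 to where sporadic blank taxa, scaled to their replicate's top contaminant, increase steeply, then check it on a diluted, staggered mock community.

Without that reference he needs qPCR, since irreproducible taxa dominate respiratory samples below roughly 1,000–10,000 copies. Such samples require replicate PCRs, with only recurring taxa unexplained by controls retained.

He should replace the subtraction step and order enough reagent for these checks.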